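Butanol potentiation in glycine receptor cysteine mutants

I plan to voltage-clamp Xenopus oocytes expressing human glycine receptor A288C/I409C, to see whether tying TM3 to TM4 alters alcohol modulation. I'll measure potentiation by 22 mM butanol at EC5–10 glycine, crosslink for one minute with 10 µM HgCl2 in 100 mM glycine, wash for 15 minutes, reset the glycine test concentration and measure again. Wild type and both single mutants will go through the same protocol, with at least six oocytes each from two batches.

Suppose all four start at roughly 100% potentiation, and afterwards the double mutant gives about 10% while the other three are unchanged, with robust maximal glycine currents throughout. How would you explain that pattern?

Mercury can bridge two nearby thiols, forming an S–Hg–S link that should survive a wash without reducing agent. An effect requiring both cysteines fits such a bridge, but two alternatives deserve consideration.

Mercury might act by binding either introduced cysteine alone, or a native one. That would have to remove about nine tenths of the potentiation, yet wild type and both single mutants are unchanged. Independent adducts that matter only in combination remain possible, but are less likely than bridging between neighboring helices.

Treatment might also increase glycine sensitivity, pushing the test response toward saturation and leaving little room for potentiation. This would require a large move up the concentration-response curve, which resetting to EC5–10 prevents. Robust maximal currents and unaffected controls likewise argue against receptor loss or lingering desensitization.

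The likeliest explanation is that A288C in TM3 and I409C in TM4 come close enough during glycine exposure for mercury to crosslink them, and that the link largely abolishes butanol potentiation while sparing channel opening. The bridge could obstruct an alcohol-binding cavity or restrain a movement that couples binding to enhanced gating, and these data do not distinguish the two. Restoration of potentiation by DTT would provide further support.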